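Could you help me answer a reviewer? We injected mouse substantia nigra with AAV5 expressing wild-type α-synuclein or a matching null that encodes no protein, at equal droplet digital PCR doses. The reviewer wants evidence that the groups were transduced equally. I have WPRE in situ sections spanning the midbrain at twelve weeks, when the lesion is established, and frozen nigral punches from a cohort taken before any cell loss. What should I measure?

Most people would start with optical density, which would probably shortchange your null. Expect untranslatable RNA to give weak dots and synuclein RNA to fill cells, a gap that neuron loss need not cancel.

1. Set detection against uninjected tissue so that single dots count.
2. Draw around the region containing labeled cells in each section, and report the fraction of the nigra it covers.
3. Assay vector DNA in the punches to compare amounts delivered.

These are reasoned precautions built on sparse evidence, so also show the reviewer both staining patterns up close.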